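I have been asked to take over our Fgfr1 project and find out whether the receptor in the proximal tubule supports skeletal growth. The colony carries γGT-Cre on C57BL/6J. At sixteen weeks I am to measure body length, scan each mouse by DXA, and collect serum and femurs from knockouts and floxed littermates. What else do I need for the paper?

Most people would start with excision PCR on kidney and one femur, and call the skeleton untouched. That won't do here. In this cross long bone tests negative while spine gives a signal, although the evidence for that signal is slight. The deformities are beyond doubt: most knockouts have curly tails, and somewhat under half have abnormal vertebrae. Their cause is unknown.

So I need kidney, spine and femur as separate PCR samples from several Cre-positive flox/+ mice, plus Cre-negative controls. Using flox/+ animals keeps an inherited excised allele from posing as new deletion. I'll look at every tail and radiograph every spine, since a few mice could all happen to look normal. I'll add Cre-only animals and tabulate malformations by genotype.

Limb measurements get their own table, beside the minerals and hormones. If the spine is positive or malformed, I'll mark body length, spinal values and whole-body density as potentially confounded. I would then try an independent proximal tubule driver that tests negative in spine, and hold back the renal claim meanwhile.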